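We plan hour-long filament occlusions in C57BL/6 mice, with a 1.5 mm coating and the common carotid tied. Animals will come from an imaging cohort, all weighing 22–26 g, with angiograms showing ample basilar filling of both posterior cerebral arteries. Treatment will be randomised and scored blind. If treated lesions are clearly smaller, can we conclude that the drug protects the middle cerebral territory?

Your tie closes a vessel that can serve two territories, and removing a shared support can inflate the apparent role of one dependant. Similarly, deleting a polymerase's loop exaggerates its importance if a DNA-binding hinge goes with it.

Carotid closure can add posterior infarcts in this strain, roughly doubling lesions, although reports vary and unscreened mice should have their posterior sections checked. But that requires a posterior artery dependent on the carotid. Your angiograms establish an independent supply, and your coating is short enough to leave the artery's origin clear.

So yes, a clear reduction would support protection of that territory. Tie the carotid as planned and analyse the volumes normally.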